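Gentamicin selection is meant to leave only those Borrelia cells that have acquired a new resistance gene. Yet a parent carrying a common kanamycin cassette can survive the usual dose, possibly because the cassette's enzyme acts weakly on gentamicin too. Untransformed cells then pass as successes.

Similarly, E. coli K-12 makes no O-antigen surface sugar, and so looks ideal for attaching foreign sugars to proteins. Its leftover O-antigen genes can nevertheless leave most of the protein unmodified. Both stocks are taken to be blank in a respect in which they are not.

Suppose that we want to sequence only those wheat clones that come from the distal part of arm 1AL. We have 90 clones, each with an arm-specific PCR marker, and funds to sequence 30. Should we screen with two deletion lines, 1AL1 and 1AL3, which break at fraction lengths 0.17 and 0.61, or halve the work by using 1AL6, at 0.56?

The cheaper screen relies on one stock being empty of whatever its description omits. Anything left in such a stock is credited to the thing under test. Here a band, like a surviving bacterium, would be misread: a distal clone would be called proximal and discarded.

Choose the pair. Line 1AL6 is known to retain some markers from beyond 0.61, possibly on another chromosome, and PCR detects them wherever they sit. There is no dose to raise or known gene block to remove, so the remedy is to change lines. Run several known distal markers first, and confirm that everything missing from 1AL3 is also missing from 1AL1. Then sequence clones whose markers amplify in normal wheat but in neither deletion.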